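To measure how much ATP its synthase makes after an acid pulse, one might compare starved Zymomonas with a mutant lacking the enzyme's catalytic part. But that mutant also makes ATP poorly by other routes, for unknown reasons. Subtracting its trace can exaggerate the synthase's share. Any blank can mislead if it lacks more than intended.

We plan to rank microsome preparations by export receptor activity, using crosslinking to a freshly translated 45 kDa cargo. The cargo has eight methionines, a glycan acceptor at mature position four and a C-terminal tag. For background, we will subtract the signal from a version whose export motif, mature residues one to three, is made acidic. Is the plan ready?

This subtraction also trusts a mutant to differ in just one respect. The cases share that logic, with no common mechanism implied.

| Part | Bacteria | Microsomes |
|---|---|---|
| Blank | Synthase deletion | Acidic cargo |
| Intended loss | Synthase activity | Receptor binding |
| Possible extra loss | Other ATP production | Adjacent glycan |

Any effect of the glycan would be counted as receptor activity. Unlike the bacterial error, this one could shrink the difference, because removing a nearby glycosylation site can strengthen crosslinking.

Wild type can be glycosylated despite its working motif, whereas acidic residues between the cleavage site and an intact sequon can yield cleaved protein with no sugar. Laboratories' results vary, so test the blank first.

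- Change the acceptor asparagine to glutamine in both cargoes.
- Resolve the proteinase K-protected products of all four on a long gel. An unglycosylated blank should match both glutamine versions, 2–3 kDa below wild type.
- Digest with Endo H, which should move only glycosylated cargo.
- If the sugar is absent, verify that the glutamine cargo with the intact motif binds, and use the glutamine pair for the subtraction.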